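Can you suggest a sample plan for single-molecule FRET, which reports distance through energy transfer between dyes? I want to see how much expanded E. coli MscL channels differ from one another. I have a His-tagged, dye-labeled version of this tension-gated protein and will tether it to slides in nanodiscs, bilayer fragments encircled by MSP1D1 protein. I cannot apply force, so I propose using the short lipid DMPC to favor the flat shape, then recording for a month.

Build the experiment around DSPC. Although it is long and saturated, this lipid puts E. coli MscL into flattened, partly expanded states in nanodiscs. DMPC and DOPC discs leave it closed, so your present plan would miss the shapes you want.

First, dissolve DSPC in 50 mM sodium phosphate, 300 mM NaCl, 20 mM sodium cholate and 0.05% dodecyl maltoside at pH 7.5. Treat DOPC identically for a closed control. Per mole of channel, add one of untagged MSP1D1 and 80 of lipid. Allow 40 minutes at room temperature, strip the detergent overnight with Bio-Beads at 4 °C, and capture loaded discs on a nickel column.

Next, take both labeled preparations for a short cryo-electron microscopy session and compare their averaged side views. The membrane-spanning part is about a third shorter in the best-resolved DSPC state, though particles vary. Dye signals alone would be weaker evidence, because a new lipid could change the dyes' surroundings.

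If flattening appears only in DSPC, begin your month of recordings with that batch and its DOPC partner.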